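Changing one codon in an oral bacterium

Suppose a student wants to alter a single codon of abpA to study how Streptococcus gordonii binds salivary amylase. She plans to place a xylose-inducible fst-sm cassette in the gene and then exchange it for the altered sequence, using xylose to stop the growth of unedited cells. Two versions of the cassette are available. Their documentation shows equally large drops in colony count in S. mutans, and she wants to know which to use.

Equal performance in one species does not make two cassettes interchangeable in another. The cassette must remain harmless until induced and then stop growth, and the mutations that strike this balance can be specific to the host. With threonine at position 7 of XylR, the cassette reduces S. gordonii counts roughly a thousandfold. With serine there, it barely reduces them at all, although both forms work in S. mutans. The contrast is known from only one S. gordonii strain and needs local confirmation.

The student should therefore sequence the repressor, promoter, ribosome binding site, and fst-sm in both versions, favoring XylR(A7T). She should insert each at abpA in her own strain and plate dilutions from several clones on plain agar and on 1% xylose. Dividing CFU/mL on plain agar by CFU/mL on xylose gives the selection strength.

A ratio of 1,000 or more, with healthy uninduced growth, justifies proceeding. A ratio near one calls for another variant, while testing a second site helps reveal whether the locus is responsible.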